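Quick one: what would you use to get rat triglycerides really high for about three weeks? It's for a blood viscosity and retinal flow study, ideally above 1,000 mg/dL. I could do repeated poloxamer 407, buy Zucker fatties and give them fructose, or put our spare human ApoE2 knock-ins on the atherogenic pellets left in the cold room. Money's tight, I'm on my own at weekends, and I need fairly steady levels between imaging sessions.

I'd use poloxamer 407, which is cheap and reliably exceeds 1,000 mg/dL, although levels rise and fall between doses.

- Start around 0.5 g/kg intraperitoneally every 48 hours. Monday, Wednesday and Friday dosing frees your weekends if you can accept a dip by Monday.
- Always image at the same interval after injection, such as 24 hours.
- Pilot three rats for a week, sampling at 24, 48 and 72 hours, and adjust the dose to keep troughs above target without excessive peaks. Dilute the plasma well for the assay.
- Dissolve it overnight in cold sterile saline and keep syringes cool, because concentrated solutions gel on warming.
- Spike control blood with poloxamer to check its direct effect on viscosity, and measure spun hematocrit. Check image quality in the pilot too, since lipemia can alter optical flow signals.

Zuckers on fructose are better if continuous stability matters most, but they cost more, may fall short of 1,000, and bring insulin resistance that can itself affect retinal flow.

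I'd skip the ApoE2 option even though it's free. These rats clear remnants poorly, so high-fat pellets with cholesterol and cholate risk runaway lipemia and sudden death within your three weeks. Tolerance may differ between colonies, but checking yours would take a survival pilot with twice-daily observation, which is hard alone at weekends. Do measure their triglycerides on chow, though, in case they're already high enough to be useful.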